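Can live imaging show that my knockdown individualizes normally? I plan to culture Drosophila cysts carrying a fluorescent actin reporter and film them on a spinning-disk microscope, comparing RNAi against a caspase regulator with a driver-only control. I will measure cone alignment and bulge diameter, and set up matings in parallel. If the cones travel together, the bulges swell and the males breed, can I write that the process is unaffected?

No, that claim needs electron microscopy. Your movies will follow the machinery, but they won't resolve whether every spermatid ends up in its own membrane with its excess cytoplasm gone. A line can breed and show orderly cones and big bulges while roughly half its cysts are defective. Only one mutant is known to combine all those features, so nobody can give you the odds for yours, but it means those signs aren't proof.

Here is how I would proceed.

1. Use the movies as a screen, along with fixed testes stained with phalloidin for cones and for active DRICE to show bulges. If the knockdown removes the DRICE signal, the bulges may still be there, so outline them with the axonemal antibody AXO49. Scattered cones and small or missing bulges and waste bags indicate a defect.
2. If everything passes, fix knockdown and driver-only testes side by side for electron microscopy. This is the essential step. Use at least two to three testes per genotype. Males kept at 25°C and aged two to four days work.
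3. Pick cysts that lie centrally and have differentiated mitochondrial derivatives. Younger spermatids are supposed to share cytoplasm.
4. Check each cyst for a separate membrane around all 64 spermatids.
5. Make a second tally for leftover cytoplasm, which can persist as large fingers even after enclosure.
6. Apply identical rules to the control. A delayed cyst, or one cut ahead of its cones, can look like a failure, so you need that background level.

If either tally is clearly worse in the knockdown, report defective individualization, whatever the matings show. If neither is, publish the counts and say that you detected no large defect, since excluding a small one takes more males. If you stop at the movies and matings, write only that the males are fertile and the cones look normal.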